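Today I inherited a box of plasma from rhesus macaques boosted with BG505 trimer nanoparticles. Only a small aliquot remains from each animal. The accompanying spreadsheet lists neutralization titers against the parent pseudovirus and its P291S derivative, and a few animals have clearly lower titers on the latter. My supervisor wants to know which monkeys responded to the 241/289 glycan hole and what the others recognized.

I cannot get that list from this spreadsheet, because C3/V4 antibodies can also fail against P291S. That observation has a narrow basis in guinea pigs, so I need to check it in these animals.

With so little plasma, I will prioritize six viruses: the parent, S241N, P291S, T465N, a glycan 339 deletion and a 357–360 mutant. Hole-specific and broadly neutralizing controls will run alongside. I will treat 100 × mutant ID50 / parent ID50 under 50% as reduced, lowering that threshold for noisy replicates.

Reduction on S241N with both C3 mutants spared points toward the hole, though I need a footprint to exclude fusion-peptide antibodies. Reduction at 357–360 could reflect either C3 epitope. If glycan 339 also matters and S241N does not, I will favor guinea pig-type C3/V4 and spend leftover plasma on glycan 392. If T465N matters instead, with the other knock-ins tolerated, I will favor C3/465, the usual macaque response, noting that T465N has not been shown to distinguish them. Animals affected only by P291S will remain unresolved.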